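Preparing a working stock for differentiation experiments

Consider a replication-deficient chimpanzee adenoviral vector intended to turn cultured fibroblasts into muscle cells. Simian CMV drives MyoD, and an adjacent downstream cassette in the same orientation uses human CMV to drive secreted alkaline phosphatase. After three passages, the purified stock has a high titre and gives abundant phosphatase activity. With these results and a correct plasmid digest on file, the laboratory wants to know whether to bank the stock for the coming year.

Titre and downstream reporter activity can both be normal in a vector that has lost its upstream gene. Recombination between two tandem promoters leaves a viable genome in which a single hybrid promoter runs the second cassette. Human and simian CMV are similar enough for this at only about 61% identity, and a few passages can leave very little intact vector. A plasmid digest cannot reveal a change that happens after rescue.

Before banking, draw the map expected without MyoD and select a digest that gives MyoD a separate fragment. Run viral and plasmid DNA together, looking for new bands and a depleted MyoD band. Then measure the MyoD-to-backbone ratio by digital PCR and divide it by the same ratio in the plasmid. The intact fraction can be no higher than this value.

Substantial loss calls for rebuilding with promoters that have no common ancestry, for example human CMV and EF1α. Another diverged CMV offers no assurance. Because the supporting evidence is narrow and stability may depend on the transgene, test the replacement as well.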